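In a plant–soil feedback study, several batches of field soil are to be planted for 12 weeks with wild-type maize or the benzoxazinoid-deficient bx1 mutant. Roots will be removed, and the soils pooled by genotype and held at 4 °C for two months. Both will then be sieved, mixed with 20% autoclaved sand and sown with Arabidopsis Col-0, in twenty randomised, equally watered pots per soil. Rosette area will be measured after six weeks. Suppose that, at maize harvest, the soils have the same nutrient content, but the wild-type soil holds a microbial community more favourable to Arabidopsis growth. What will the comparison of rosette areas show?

We begin with two soils that match in nutrients but differ in their microbes, so we need to ask whether that difference survives until the Arabidopsis roots arrive.

First we have two months of storage. Communities do drift without a host, but at 4 °C growth and turnover are slow, and most soil bacteria survive such periods well. To erase the effect, the two communities would have to converge almost completely, which is unlikely in cold soil that stays moist. Slow mineralisation should also be similar in both.

Then we sieve and add sand. Sieving breaks some fungal hyphae, but Arabidopsis does not depend on mycorrhizal networks. The sand brings no competing community and leaves us with 80% of the original soil, which is ample inoculum.

Could leftover benzoxazinoids push the other way? Some breakdown products inhibit plant growth, but they would have to remain available at concentrations high enough to cancel the microbial benefit. With the roots removed, and two months for degradation and binding to soil, that seems unlikely.

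So we should see larger mean rosettes in the wild-type-conditioned soil than in the bx1 soil after six weeks. Storage may soften the difference, and we cannot derive its size from the information given, but its direction should hold. Because we pooled the batches, our twenty pots per soil measure the difference between those two pools and will not show how it varies among batches.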